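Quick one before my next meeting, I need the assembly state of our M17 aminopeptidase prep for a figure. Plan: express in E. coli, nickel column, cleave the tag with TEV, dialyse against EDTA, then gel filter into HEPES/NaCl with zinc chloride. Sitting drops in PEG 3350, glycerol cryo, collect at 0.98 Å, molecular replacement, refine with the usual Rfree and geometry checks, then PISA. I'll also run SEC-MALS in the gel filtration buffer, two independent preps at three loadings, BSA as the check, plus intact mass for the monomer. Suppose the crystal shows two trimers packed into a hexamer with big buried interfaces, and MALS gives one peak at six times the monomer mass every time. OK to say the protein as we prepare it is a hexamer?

The question is whether anything in the preparation or measurement could make another species look like a hexamer. Crystal packing is the obvious candidate, because high protein concentration and PEG favour contacts that may not persist in solution, and PISA only estimates their stability. However, SEC-MALS measures solution mass independently of shape and elution position. A trimer would give half the observed value, far outside ordinary measurement error, and intact mass removes doubt about the monomer size or tag cleavage.

Metal handling deserves more thought. M17 aminopeptidases have two metal sites per subunit, and assembly in some family members depends on metal occupancy. EDTA could therefore dissociate the protein, while zinc could restore an assembly different from the one that left the cell. That would matter for a claim about the native enzyme, but stripping and reloading are part of this preparation, and MALS is run in its final zinc buffer. The measurement describes exactly the material being claimed.

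Zinc can also bridge surface histidines and cause nonspecific association. Such association would usually give mixed sizes or a mass that rises with loading, and the histidine tag has been cleaved. A rapidly exchanging mixture could likewise run as one peak, but its average mass should shift with concentration. The same sixfold mass at three loadings in two preparations argues strongly against both possibilities. BSA checks the detector setup, and the bound zinc adds too little mass to affect the subunit count. Dissociation at much lower concentrations remains possible, but the statement does not extend that far.

Given those results, it is fine to go ahead as planned and say that the protein as prepared is a hexamer. The solution mass establishes the subunit count, and the crystal supplies a consistent arrangement of two trimers that is typical of the family. The risk of a wrong assignment in this buffer, over the concentrations tested, is very low, and confidence is high.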